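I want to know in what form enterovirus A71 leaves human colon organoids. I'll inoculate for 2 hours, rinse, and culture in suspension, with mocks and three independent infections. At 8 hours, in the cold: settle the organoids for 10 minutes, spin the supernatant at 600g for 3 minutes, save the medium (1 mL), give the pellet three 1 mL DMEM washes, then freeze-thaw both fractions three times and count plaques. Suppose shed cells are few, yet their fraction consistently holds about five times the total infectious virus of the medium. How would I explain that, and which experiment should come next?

The best explanation is that, at 8 hours, most of the infectious virus leaving the organoids travels with shed cells, probably infected cells extruded before they lyse. A fivefold excess puts about 83% of the recovered virus in that fraction. A few cells can account for this, because each can hold many infectious particles that freeze-thawing releases.

Could the pellet simply have retained free virus from the medium? If roughly 50 µL remains after each spin, it starts with about 5% of the medium's virus, and three 1 mL washes reduce that several thousandfold more. Carryover cannot produce five times as much virus as the medium itself contains.

Next, test whether these cells can pass on the infection. Add washed, intact shed cells to fresh organoids, alongside the matching medium fraction and shed cells from mocks, and measure the rise in titre over the input. Stain a portion for viral antigen and membrane integrity to see whether the carriers are whole, infected cells. Productive infection would support extrusion as a route of spread.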